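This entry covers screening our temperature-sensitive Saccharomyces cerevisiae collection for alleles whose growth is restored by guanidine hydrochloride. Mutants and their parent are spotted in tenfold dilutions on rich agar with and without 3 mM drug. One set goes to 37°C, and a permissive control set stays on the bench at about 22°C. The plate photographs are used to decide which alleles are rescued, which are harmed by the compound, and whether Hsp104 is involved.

The bench plates cannot tell you whether a dose is usable at 37°C. At about 22°C, 3 mM can keep even the parent from forming colonies, although it does little at 30°C. This rests on qualitative assays in a few strains, so establish your own working conditions.

1. Move the permissive control to 30°C wherever the allele allows. Otherwise, use an incubator at the warmest permissive setting, because cooler growth increases the risk of toxicity.

2. At that temperature, spot dilutions of parent and mutants on 0, 0.5, 1, 2 and 3 mM. Streaks are no substitute, as they understate inhibition. Grow the parent on the same batch at 30°C, where normal growth argues against a pouring error.

3. Record colony sizes at matched times, then incubate longer to separate delay from failure. Divide dilution-corrected counts with drug by those without to obtain relative plating efficiency. Use the highest dose that dependably yields isolated colonies.

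4. Keep 3 mM in the 37°C screen, scored against drug-free plates at 37°C. A dose that inhibits the bench control can still rescue there.

5. If a reduced dose is meant to inhibit Hsp104, verify it, since inhibition may be partial. Passage a prion reporter strain through single colonies and score the cured fraction without drug against an untreated control. Exclude days spent arrested, because curing needs division.

6. If follow-up work requires curing and no tolerated dose achieves it, transiently express dominant-negative Hsp104, which removes Hsp104-dependent prions without the drug.

7. Score sensitivity by comparing each mutant's treated-to-untreated growth ratio with the parent's at the same temperature. If the parent barely grows, reduce the dose first so that differences can show.

8. Assign an effect to Hsp104 only if deleting HSP104 reproduces it without drug, because guanidine has other actions.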